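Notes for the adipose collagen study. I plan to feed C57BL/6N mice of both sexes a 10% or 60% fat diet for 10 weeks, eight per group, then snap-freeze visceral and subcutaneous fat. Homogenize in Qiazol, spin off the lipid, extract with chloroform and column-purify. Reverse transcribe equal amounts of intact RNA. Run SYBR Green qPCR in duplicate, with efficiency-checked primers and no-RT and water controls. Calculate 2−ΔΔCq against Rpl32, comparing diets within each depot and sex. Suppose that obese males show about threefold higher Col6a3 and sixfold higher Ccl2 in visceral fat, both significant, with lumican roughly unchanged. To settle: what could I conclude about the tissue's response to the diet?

Let's follow a cell in the fat pad. It experiences ten weeks of diet, a few minutes of failing oxygen supply during dissection, and then freezing. Ccl2 is stress-responsive, but a sixfold handling artefact would need a substantial delay that differed between diets. With prompt freezing and lysis in Qiazol, we have little reason to expect that.

Its neighbours also change, as obese visceral fat recruits macrophages and remodels its stroma. That could contribute substantially to our signal, but it is part of the tissue's response and only limits which cells we can credit.

Could Rpl32 have fallen instead? It would need to drop threefold to explain Col6a3, and lumican would then appear to rise unless it happened to fall equally. Flat lumican makes that unlikely, and we can check the raw Rpl32 Cq values because RNA input was equal.

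We can conclude that the high-fat diet raises Col6a3 and Ccl2 mRNA abundance in male visceral fat, consistent with selective matrix remodelling and inflammatory signalling, with no detectable change in lumican. Claiming collagen deposition or fibrosis would require protein measurements or histology, and claiming sex or depot specificity would require a direct comparison of the diet effects.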